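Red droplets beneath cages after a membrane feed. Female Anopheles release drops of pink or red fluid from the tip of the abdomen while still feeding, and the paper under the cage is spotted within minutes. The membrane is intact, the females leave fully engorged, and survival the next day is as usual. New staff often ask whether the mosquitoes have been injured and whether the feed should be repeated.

The mosquitoes are unharmed, and the feed does not need repeating. This is prediuresis, in which a feeding female expels excess fluid to concentrate the meal and cool herself. In Anopheles, some red cells pass out too, colouring the drops.

1. Line the tray with disposable absorbent paper before feeding. After infectious feeds, treat it as infectious waste and disinfect the surface.
2. Judge the feed by engorgement and next-day survival.
3. Investigate only if blood pools on the netting, drips without mosquitoes feeding, or comes with poor engorgement or unusual deaths. To check for a leak, hold the filled feeder over clean tissue for a minute.

Showing new staff the droplets forming during their first feed usually settles the question.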